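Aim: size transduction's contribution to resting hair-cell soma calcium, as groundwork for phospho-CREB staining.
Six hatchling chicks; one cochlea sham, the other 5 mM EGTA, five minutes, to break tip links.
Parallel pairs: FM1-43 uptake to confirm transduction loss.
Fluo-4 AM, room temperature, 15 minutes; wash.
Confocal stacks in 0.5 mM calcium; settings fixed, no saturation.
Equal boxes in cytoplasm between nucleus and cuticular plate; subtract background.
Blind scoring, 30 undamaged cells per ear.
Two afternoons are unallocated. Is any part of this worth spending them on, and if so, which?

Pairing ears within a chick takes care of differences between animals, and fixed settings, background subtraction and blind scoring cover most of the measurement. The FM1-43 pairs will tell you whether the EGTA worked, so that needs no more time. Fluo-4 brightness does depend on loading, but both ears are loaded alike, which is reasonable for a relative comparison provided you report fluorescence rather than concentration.

What I can't tell is whether the fluorescence in your boxes comes from cytosol. The space between nucleus and cuticular plate is close to the channels, but it is also packed with mitochondria and vesicles, and AM dyes can end up inside organelles. Any signal that ignores transduction would appear in both ears and pull their ratio towards one, however many cells you scored. Your short, cool load should reduce that, and I can't work out from the protocol how much would remain.

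What limited experimental evidence suggests is that the upper soma can stay bright and speckled after tip links break, apparently from trapped dye, even when loaded your way. The basal cytoplasm can meanwhile lose about half its fluorescence.

So I would give the afternoons to relocating the measurement. Reslice whole-cell stacks from one practice pair and compare bundle-to-base intensity profiles in several cells from each ear. Persistent apical puncta above a dimmed base would confirm the problem in your tissue. For the six chicks, put equal boxes in the lower half of the cell, below any puncta, using one rule for both ears.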